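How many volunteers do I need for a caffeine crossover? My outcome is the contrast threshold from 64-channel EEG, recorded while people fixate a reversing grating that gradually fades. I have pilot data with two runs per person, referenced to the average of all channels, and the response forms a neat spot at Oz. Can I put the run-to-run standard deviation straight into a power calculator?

First try a local reference, because that deviation may shrink. Whole-head averaging leaves shared posterior noise in your thresholds. Repair bad channels, then subtract the mean of Oz, O1, O2, POz and Iz from every channel. This approximates a Laplacian and can cancel proportionally more noise than signal, so z-scores can rise while amplitudes fall. Re-estimate thresholds from the best single electrode, since those five now sum to zero. Compare repeatability under both references and plan around the steadier one, adding a second pilot day if your crossover spans days.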